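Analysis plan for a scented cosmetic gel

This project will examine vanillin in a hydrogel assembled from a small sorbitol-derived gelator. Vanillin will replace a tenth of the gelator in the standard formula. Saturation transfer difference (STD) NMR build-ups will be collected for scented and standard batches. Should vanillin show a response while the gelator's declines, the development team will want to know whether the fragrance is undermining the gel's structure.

The primary comparison will be with an unscented gel containing 90% of the standard gelator concentration. In some amino acid hydrogels, additives lower gelator STD even when they join the network and stiffen it. That is untested for this material, but it is a reason to check before inferring displacement.

1. We will quantify dissolved gelator against a coaxial standard in equally aged scented and control gels.

2. Saturating only the network, we will fit STD(t) = STDmax[1 − exp(−kt)] and compare the gelator's initial slopes, STDmax × k.

3. Agreement to about 10% will assign the decline to dilution or noise. A reduced slope with increased dissolved gelator will prompt a test for softening. A reduced slope without that increase will count against net displacement.

4. Wet-gel carbon-13 cross-polarisation magic angle spinning will look for rigid vanillin. Broad peaks, with STD resembling the gelator's, will support incorporation, and powder diffraction will screen for separate crystals.

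We will measure stiffness by rheology and report that vanillin weakens the gel only if the scented batch is softer than its matched control.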